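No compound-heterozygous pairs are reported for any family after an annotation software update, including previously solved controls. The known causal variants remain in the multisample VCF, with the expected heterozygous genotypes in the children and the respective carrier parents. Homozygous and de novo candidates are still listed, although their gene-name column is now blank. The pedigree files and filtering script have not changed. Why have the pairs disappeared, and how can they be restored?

The update has almost certainly renamed, moved or stopped writing the gene field that your script reads. Compound-heterozygous detection groups variants by gene, so blank names leave nothing to pair. Homozygous and de novo candidates survive because they are assessed one variant at a time.

Compare the header and one known causal record in the old and new annotated VCFs. Look at the CSQ or ANN format definition, or the gene INFO key, and check it against what the script expects. If the gene name is present, update the parser, selecting the field by its header name instead of its position. If it is absent, rerun annotation with gene symbols enabled (--symbol in VEP) and a cache matching the software version and genome build. There is no need to repeat alignment or calling, and reannotating with the previous version will get you going in the meantime.

Confirm that the solved controls regain their pairs, then rerun every family processed since the update, as gene-panel filters may also have failed silently. Check the consequence and frequency columns too, since a shifted field can corrupt those. For the future, group by stable gene ID and make the script stop when coding variants lack one.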